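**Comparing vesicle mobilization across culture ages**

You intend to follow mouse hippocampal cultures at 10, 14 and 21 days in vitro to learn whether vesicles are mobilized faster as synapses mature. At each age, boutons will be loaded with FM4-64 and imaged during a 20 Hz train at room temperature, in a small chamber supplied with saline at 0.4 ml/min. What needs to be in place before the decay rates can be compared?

**Possible fault.** Fluorescence decay tracks exocytosis only if released dye leaves promptly, and flowing saline may not ensure that. In these conditions FM4-64 destains faster when the β-cyclodextrin scavenger Captisol is present, and then keeps pace with FM2-10, which leaves membranes much more readily. Without scavenger, FM4-64 probably lingers on fused membrane or is retrieved with it. Your age comparison could therefore reflect clearance as well as mobilization.

The speed-up is supported only qualitatively and is not seen consistently across laboratories, so test for it before starting the series.

**Procedure**

1. Load sister coverslips with either 15 μM FM4-64 or 100 μM FM2-10. Image each dye through its own filter set.
2. Assign half of each group to 1 mM Captisol, flowing during the wash and throughout destaining. Give the rest plain saline. Advasep-7, starting at 1 mM, is a workable substitute, but it isn't known to be equivalent and must pass the same checks.
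3. Interleave all four conditions at your working frequency, temperature and flow. The untreated FM2-10 runs matter because Captisol might accelerate release itself, which two matching curves with scavenger would conceal.
4. Subtract background and calculate the fraction of dye lost per unit time: (F at interval start − F at interval end) / (F at interval start × interval length).
5. Repeat at the youngest and oldest ages, since your conclusion depends on both.

**Action**

- If FM2-10 is still faster with scavenger, improve clearance before reading FM4-64 decay as exocytosis.
- If scavenger speeds both dyes, measure release independently, for example with a pHluorin reporter.
- If all four conditions match at both ages, run the series in plain saline.
- If scavenger raises FM4-64 to an unchanged FM2-10 rate, keep it in every destaining run at every age.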